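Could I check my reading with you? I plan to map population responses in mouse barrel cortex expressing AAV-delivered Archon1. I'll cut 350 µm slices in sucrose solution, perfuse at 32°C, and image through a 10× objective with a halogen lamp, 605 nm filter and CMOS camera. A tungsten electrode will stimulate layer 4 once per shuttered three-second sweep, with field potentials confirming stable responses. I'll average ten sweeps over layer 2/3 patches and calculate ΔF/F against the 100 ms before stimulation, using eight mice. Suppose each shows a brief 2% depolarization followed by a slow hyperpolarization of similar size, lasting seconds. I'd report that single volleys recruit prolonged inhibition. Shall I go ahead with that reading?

The camera reports how much light reaches it, so we need to ask what besides voltage could lower that over seconds. Archon1 brightens with depolarization, and a brief rise locked to the stimulus fits a population response. Flavoprotein signals are unlikely to matter much with 605 nm excitation, and a slice has no blood flow to produce a hemodynamic signal. Stable field potentials argue against rundown, but they do not verify the slow optical component.

Illumination is one real concern. The shutter opens afresh for each sweep, so bleaching or reversible settling of the indicator could produce a decline with the same timing every time. Dividing by the preceding 100 ms would not remove it, and averaging would only make it cleaner.

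The tissue itself is another. Archon1 is very dim and is usually driven with intense laser light, so under a halogen lamp, autofluorescence and any leaked excitation light may form much of our baseline. Activity causes cell swelling and changes light scattering for seconds. That could give a slow, stimulus-dependent dip over the activated column with no hyperpolarization at all, and it would survive subtraction of unstimulated sweeps. Blocking synapses would not settle the matter, since that reduces both swelling and inhibition.

Real GABA-B inhibition is possible, but after one volley it usually lasts roughly hundreds of milliseconds. A hyperpolarization lasting seconds and rivaling the excitatory peak is surprising, and either artifact could recur in all eight mice.

I would hold off on reporting prolonged inhibition, because I think an optical origin is more likely. We should interleave and subtract identically shuttered sweeps without stimulation, then record layer 2/3 cells in current clamp during imaging in a few slices. If the corrected dip persists and the cells hyperpolarize with the same time course, your reading gains good support. Otherwise, report only the fast depolarization.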